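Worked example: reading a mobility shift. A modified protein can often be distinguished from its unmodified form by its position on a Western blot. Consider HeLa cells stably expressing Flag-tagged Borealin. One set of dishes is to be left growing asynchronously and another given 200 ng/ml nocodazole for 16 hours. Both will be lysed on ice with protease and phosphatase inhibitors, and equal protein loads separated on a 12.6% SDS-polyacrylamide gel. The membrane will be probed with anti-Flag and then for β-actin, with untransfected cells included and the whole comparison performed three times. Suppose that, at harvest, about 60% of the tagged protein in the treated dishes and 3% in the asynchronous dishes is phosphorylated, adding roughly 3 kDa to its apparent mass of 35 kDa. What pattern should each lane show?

The pattern depends on whether the two forms separate and on how the signal divides between them. The Flag epitope should be detected about equally in both forms, so band intensities should follow their abundance as long as the exposure is not saturated.

Resolution is the first consideration. A change from 35 to 38 kDa is nearly 9% in apparent mass, in a range where a 12.6% gel separates well. On a typical minigel this gives roughly 2 mm of separation, compared with band thicknesses of about 1 mm or less. Merging would require a short run or substantial overloading. Loss of phosphate after harvest should also be small with cold lysis and phosphatase inhibitors.

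A second consideration is that 16 hours in nocodazole keeps the spindle checkpoint active, so some phosphorylation might reflect prolonged arrest and not ordinary mitosis. This would matter for a claim about normal mitotic regulation, but it cannot alter the prediction here, because the phosphorylated fractions and the size of the shift are already specified. The 3% in asynchronous cultures is also compatible with the few percent of cells normally in mitosis, although it does not prove that the modifications are identical.

The asynchronous lane should therefore show one strong anti-Flag band at about 35 kDa, with a 38 kDa band that is very faint or undetectable at ordinary exposure. The nocodazole lane should show a doublet, with about 60% of its signal at 38 kDa and 40% at 35 kDa, making the upper band roughly one and a half times as intense as the lower. These proportions apply within each lane, since total Borealin may differ between conditions. The untransfected lane should show neither band, and β-actin should appear at about 42 kDa with similar intensity in every lane.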